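An enzymologist would naturally assume that valinomycin, added to abolish a membrane's voltage, leaves the enzyme under study alone. Yet it directly inhibits a certain nitric oxide reductase, hiding the speed-up expected when the voltage disappears. Testing it in detergent, where there is no voltage to abolish, exposes the inhibition.

Bafilomycin invites similar trust. It should make a protein bound for destruction pile up in lysosomes, but long exposure can leave the protein in the Golgi, probably by hindering its departure. Each tool alters the readout by an unintended route.

Exercise.

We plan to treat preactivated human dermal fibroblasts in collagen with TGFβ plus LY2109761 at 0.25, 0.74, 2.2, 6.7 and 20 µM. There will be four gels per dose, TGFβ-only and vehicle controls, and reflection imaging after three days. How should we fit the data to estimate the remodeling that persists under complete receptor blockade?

Solution. Fitting a plateau presumes that more drug only means more blockade, the same trust placed in those two reagents. Here the unintended route adds remodeling, so a standard sigmoid would put the plateau too high and exaggerate persistent activation.

LY2109761 lowers remodeling near 2 µM, but at 20 µM drives it through MEK–ERK, probably off target, although SMAD remains suppressed and the cells survive. This needs no added TGFβ, so include inhibitor-only gels as the counterpart of the detergent test.

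Calculate inhibition at each dose as (T − D)/(T − C), where T is the signal with TGFβ, D with TGFβ plus drug, and C with vehicle. Plot the points before fitting, and never force a monotonic curve through a rebound. Estimate residual remodeling only at doses that silence SMAD without stimulating ERK or remodeling on their own.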